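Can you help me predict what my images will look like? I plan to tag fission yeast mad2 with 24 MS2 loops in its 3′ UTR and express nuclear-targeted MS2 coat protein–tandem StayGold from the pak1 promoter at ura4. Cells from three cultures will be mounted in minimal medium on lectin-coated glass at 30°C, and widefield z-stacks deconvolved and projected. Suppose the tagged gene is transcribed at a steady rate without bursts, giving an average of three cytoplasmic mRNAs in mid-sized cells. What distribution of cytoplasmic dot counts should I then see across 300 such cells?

You should see an approximately Poisson distribution, with a mean and variance near three and a standard deviation of about 1.7. Two or three dots will be the commonest result, with a modest tail to the right. For 300 cells, the expected numbers are roughly these:

| Cytoplasmic dots | Cells |
|---|---|
| 0 | 15 |
| 1 | 45 |
| 2 | 67 |
| 3 | 67 |
| 4 | 50 |
| 5 | 30 |
| 6 | 15 |
| 7 or more | 10 |

This shape follows when transcripts are made independently at a constant average rate and are removed independently. About 5% of cells will therefore have no dots even though the gene is active. Restricting the analysis to mid-sized cells limits the extra spread that comes from transcript number scaling with size. If initiation is more regularly spaced than random, the distribution could be somewhat narrower.

Each mRNA should appear as a diffraction-limited dot, because its 24 loops gather dozens of StayGold molecules. Nuclear targeting keeps most unbound coat protein in the nucleus, which will glow against a dim cytoplasm.

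Projection could merge dots lying at different depths, but that would need crowding to matter. A cell covers roughly 30 µm², and dots merge only within about 0.3 µm, so any given pair overlaps about 1% of the time. Only a few percent of three-dot cells would lose a count this way. The nuclear glow may also hide the occasional dot above or below it, but such random losses lower the mean slightly while preserving the Poisson shape.

With 300 cells, expect the tallest bins to fluctuate by about seven cells, and the variance divided by the mean to fall between roughly 0.85 and 1.15.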